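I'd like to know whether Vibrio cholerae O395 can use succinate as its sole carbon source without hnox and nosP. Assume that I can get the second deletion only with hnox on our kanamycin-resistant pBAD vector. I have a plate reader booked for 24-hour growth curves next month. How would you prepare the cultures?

Most people would withdraw arabinose and watch growth, but residual H-NOX would cloud the answer. This mutant lives without its plasmid, and grows on succinate too.

Passage it in antibiotic-free LB and find kanamycin-sensitive clones by replica plating. Sequence genomes from before and after curing. The known strain has an unintended deletion in the succinate transporter gene nadC, although restoring nadC doesn't alter growth. Test any extra mutation in yours by verified re-expression and a separate deletion. Then load the cured clone, wild type and both single mutants without kanamycin or arabinose.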